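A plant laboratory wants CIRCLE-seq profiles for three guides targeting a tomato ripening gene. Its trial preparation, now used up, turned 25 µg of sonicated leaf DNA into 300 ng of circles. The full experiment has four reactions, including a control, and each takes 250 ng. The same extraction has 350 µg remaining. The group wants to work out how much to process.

Ordinarily one scales input in proportion to the circles needed, which can mislead by treating recovery as fixed. When sonication leaves a scarce sample short, enzymatic fragmentation may raise recovery enough to avoid resampling.

Each step retains some fraction of the DNA, and these fractions multiply to give recovery r. Input M therefore yields rM, so n reactions require M = 250n/r nanograms.

Here r = 300/25,000 = 0.012, which is normal, and M is about 83 µg. With 350 µg available, there is no shortage to remedy. Sonicate four 25 µg portions as usual.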